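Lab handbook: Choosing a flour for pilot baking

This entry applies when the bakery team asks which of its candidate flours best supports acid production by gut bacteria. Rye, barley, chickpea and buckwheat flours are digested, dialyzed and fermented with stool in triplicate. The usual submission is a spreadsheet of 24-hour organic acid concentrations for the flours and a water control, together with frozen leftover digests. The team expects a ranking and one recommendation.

The spreadsheet has no time-zero column. Flour digests can retain acids through extensive dialysis, so the apparent winner may simply have brought the most acid with it. Establish where each culture began before recommending anything.

1. Assay each leftover digest, including the processed water control. Similar flours need not carry similar amounts, so never share baselines.
2. Estimate each starting concentration as digest concentration × its volume fraction in the culture, plus the medium and inoculum contributions. This replaces the missing sample. A repeat digest is a weaker substitute because preparations can differ.
3. If no estimate is possible, withhold the ranking. Report endpoints only, and explain that production cannot be distinguished from carryover.
4. In any new run, sample every vessel immediately after inoculation, including a water control that underwent digestion and dialysis. Centrifuge promptly and freeze the supernatants to limit further metabolism. These readings should agree with the calculation in step 2.
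5. Also sample new runs at about 5, 10 and 16 hours, because formate and succinate may rise and fall before the end.
6. Compare flour and control baselines for each acid. Subtracting endpoints alone is acceptable only if the measured gaps are negligible beside the differences that would decide the choice.
7. Calculate ΔC = C(t) − C(0) for every vessel, followed by ΔC(flour) − ΔC(control). This is the decisive step, since an acid can finish above the control despite having declined.
8. Rank the flours on these corrected effects for the acids of interest, showing baselines and replicate uncertainty. Flag estimated baselines, and label the effects as net changes because microbes also consume acids. Close replicates do not exclude carryover, which can repeat faithfully.

Evidence on how much acid survives dialysis is limited, and the reason is unsettled. Rely on assays of the submitted digests instead of a standard correction.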